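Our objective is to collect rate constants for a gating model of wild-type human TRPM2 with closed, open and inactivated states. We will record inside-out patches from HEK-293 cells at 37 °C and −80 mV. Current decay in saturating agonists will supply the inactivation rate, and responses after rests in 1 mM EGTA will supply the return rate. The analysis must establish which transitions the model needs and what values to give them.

Human TRPM2 stays inactivated for minutes in agonist-free EGTA, at about 1 nM free Ca²⁺, yet part of its current can return in ligand-free, Mg²⁺-free 10 mM CDTA. That return is known only qualitatively, but it makes an intrinsically one-way transition a premature assumption. The probable explanation is that inactivated channels hold Ca²⁺ too tightly for EGTA to unload them, although CDTA might instead remove Zn²⁺ or Mg²⁺.

1. We will include 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout, to maintain PIP₂ and block endogenous currents. We will fit the first decay in about 110 µM Ca²⁺ and 32 µM ADP ribose.
2. Separate inactivated patches will receive equally long washes of 1 mM EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, or plain 10 mM CDTA, estimated to leave low picomolar Ca²⁺. All will lack Mg²⁺ and ADP ribose.
3. We will divide each leak-subtracted test peak by that patch's first peak.
4. If a wash works, we will vary its duration from ten seconds to several minutes. Pulses will be few, because even 1–2 s of agonist can inactivate a substantial share of recovered channels and understate recovery. This design may not yield a dependable time constant or plateau, so we will report them only if the data constrain them.
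5. Decays after recovery will be fitted separately, since recovered channels seem to inactivate much faster than fresh ones.

The wash comparison will decide how we model recovery. Return in Mg²⁺-free EGTA will lead us to drop CDTA. Return in loaded CDTA but not EGTA will suggest another chelator effect, so we will not express recovery through calculated Ca²⁺ alone. Return only in plain CDTA will make Ca²⁺ trapping our working model. For patches at physiological Ca²⁺, we will keep inactivation irreversible.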